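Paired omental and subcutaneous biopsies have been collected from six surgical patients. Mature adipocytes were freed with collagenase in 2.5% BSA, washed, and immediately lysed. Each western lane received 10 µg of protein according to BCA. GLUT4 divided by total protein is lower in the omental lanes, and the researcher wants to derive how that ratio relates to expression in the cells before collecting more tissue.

A quick reading would assign the whole difference to the depots, although unequal albumin carryover could produce it.

Let a lane contain cellular protein C and residual BSA A. BCA and the stain detect both, so the nominal load is L = C + A. With f = A/L, the cellular load is C = L(1 − f).

If true expression is e, GLUT4 signal is proportional to eC. Dividing by L gives e(1 − f). Thus, if f were one third, expression would read a third too low. The ratio between depots is multiplied by (1 − f₁)/(1 − f₂).

Antibody bound to albumin at 60–65 kDa adds a further term, roughly kf for some constant k, if it is counted with GLUT4 at about 54 kDa. Switching reference proteins cannot eliminate this signal.

Washing shrinks A, but adipocytes make C small, so f can remain appreciable. Set A to zero instead: digest without BSA, wash three times without it, and lyse directly. Unchanged yield is only weakly established, so isolate one biopsy both ways, compare recovery, and blot for BSA.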